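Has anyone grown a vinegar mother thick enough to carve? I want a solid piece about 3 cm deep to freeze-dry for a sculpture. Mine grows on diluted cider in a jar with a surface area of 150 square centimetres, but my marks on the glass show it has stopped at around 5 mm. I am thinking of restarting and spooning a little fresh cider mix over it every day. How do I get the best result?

Give it something to grip. Otherwise, even millimetre-deep additions can drown the floating mother, and you get a pile of separate pancakes.

Secure woven stainless screen, level and immobile, right at the starting liquid line. Buy roughly 1 mm holes, because the cellulose must grow into them. It won't attach at around 0.2 mm, and more tears off at 2 mm. Once the mother forms in the screen, spoon on 15 mL daily.

Those numbers are unproven for cider cultures, so try either side and slice your harvest to check bonding.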